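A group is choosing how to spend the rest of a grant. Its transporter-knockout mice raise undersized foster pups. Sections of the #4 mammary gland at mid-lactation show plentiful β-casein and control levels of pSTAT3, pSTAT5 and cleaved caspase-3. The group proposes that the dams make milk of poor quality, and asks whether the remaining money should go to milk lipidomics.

The usual reasoning takes a normal #4 as excluding involution and moves on to milk composition, but it infers a sum from one term.

Pups receive M = m₁ + m₂ + m₃ + m₄ + m₅, where each term is one gland pair's normal delivery. If pair i retains a fraction fᵢ of that delivery, the shortfall is Σ(1 − fᵢ)mᵢ. Because pairs can regress independently, even f₄ = 1 leaves the other fractions unknown. Thoracic #3 can involute severely while #4 markers remain normal, although the evidence is too limited to say how often.

The decision therefore requires another position. Inspect all five pairs, record suckling, and collect #3 and #4 separately from every knockout and control dam, adding any abnormal gland and its control counterpart. Measure alveolar abundance, nuclear density and the same four markers at both sites. Compare genotypes by position, with dams as replicates.

Alveolar loss with raised pSTAT3, increased cell death and reduced pSTAT5 would direct the money toward regression. If both positions are normal, lipidomics becomes reasonable, alongside checks of ejection and maternal care.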